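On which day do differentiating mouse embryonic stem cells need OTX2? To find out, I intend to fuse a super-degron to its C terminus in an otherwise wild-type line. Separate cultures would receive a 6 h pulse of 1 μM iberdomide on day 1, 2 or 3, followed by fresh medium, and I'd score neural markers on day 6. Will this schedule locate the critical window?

It will only if OTX2 returns when each pulse ends, and 1 μM may not give you that. In mouse stem cells with wild-type cereblon, EGFP tagged this way starts coming back 3 h after removal of 0.1 or 1 μM and then drops again at 6 h. If OTX2 did so, you could assign a defect to the intended window when it arose afterward.

For EGFP, the answer is about 10 nM. Loss is nearly as rapid, some 10–15% remains, and washout brings a lasting return to around 70%. Those figures can't be taken for granted with a transcription factor, so do this first:

1. Set up vehicle, 10 nM and 1 μM cultures in your differentiation medium, and treat for 6 h.
2. Give every culture the same washes.
3. Collect immediately and 3, 6 and 24 h later. The last two samples show whether an early rebound lasts.
4. Quantify OTX2 and a stable reference individually. Compare with vehicle from the same hour, since OTX2 changes during differentiation anyway.
5. If both doses deplete and permit sustained recovery, choose the deeper knockdown. If only 10 nM permits it and the knockdown is sufficient, choose 10 nM.
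6. Should the protein dip again even after 10 nM, test 1 and 3 nM. Should 10 nM be too weak while 1 μM depletes well, put 30 and 100 nM through the whole time course. This search may or may not find a clean dose.
7. If neither starting dose removes OTX2, try humanized I391V cereblon, which some targets, including tagged PD-1, require. Check washout afresh in that line.

Record how much OTX2 returns, because a partial supply could itself affect fate. Then run your day 1, 2 and 3 pulses at a dose that depletes adequately and shows sustained recovery at both 6 and 24 h.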